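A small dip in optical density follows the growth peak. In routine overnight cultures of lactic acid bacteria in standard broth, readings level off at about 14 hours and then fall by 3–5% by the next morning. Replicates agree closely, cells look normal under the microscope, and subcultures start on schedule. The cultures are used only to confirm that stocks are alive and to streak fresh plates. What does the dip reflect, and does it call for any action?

The dip is normal stationary-phase behavior, and it needs no action.

By about 14 hours, the cultures have used up the sugar or made enough lactic acid to stop growing. Optical density measures scattered light, so it can drift down a few percent as cells shrink slightly, use up reserves or undergo a little autolysis. Settling or clumping can contribute too. A fall of 3–5% doesn't mean that the same proportion of cells has died, and with close replicates, normal morphology and subcultures starting on time, there is no reason to work out which effect dominates.

For confirming that stocks are alive and streaking fresh plates, these cultures are doing everything you need, so keep using them the next morning as you do now. Mix each tube just before reading or streaking, since many lactic acid bacteria settle overnight. If you ever can't get to one that day, put it in the refrigerator, because sitting warm in acidic spent broth for days does reduce viability.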